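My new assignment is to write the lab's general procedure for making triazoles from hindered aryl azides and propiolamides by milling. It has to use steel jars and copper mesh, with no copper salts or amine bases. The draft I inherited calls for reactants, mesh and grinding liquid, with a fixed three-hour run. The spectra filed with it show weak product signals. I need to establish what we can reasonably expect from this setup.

I shouldn't treat those spectra as the ceiling. The draft lacks sodium ascorbate and stops early, and together those choices can make a useful reaction look nearly dead. My instinct says that copper metal needs no reductant, but ascorbate can help anyway, possibly by releasing Cu(I) from surface oxide.

Each azide must first be checked for heat and impact stability and freed of sodium azide. Then I'll combine 0.025 mmol of alkyne, 1.5 equivalents of azide, 1.0 equivalent of ascorbate, and acid-cleaned, dried mesh weighing eight times as much as the alkyne. Dichloromethane goes in at 0.23 µL per milligram of all solids, copper included.

The default will be 6–8 h at 30 Hz, extended if conversion is still growing. Quantitative NMR at 3, 6 and 8 h will tell me that.

This rests on limited milligram-scale experience, so I'll run controls without ascorbate and compare both conversion and etching of the mesh. I'll also note that less hindered substrates may need neither change, and that scaling up calls for gradual steps, shielding and a fresh time course.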